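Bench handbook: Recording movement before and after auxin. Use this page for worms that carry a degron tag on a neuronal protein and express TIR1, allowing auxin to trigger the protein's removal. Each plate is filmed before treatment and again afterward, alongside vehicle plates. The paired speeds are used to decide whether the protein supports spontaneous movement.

Unchanged speeds can arise when tagging or auxin-independent degradation has already impaired the protein, making both recordings abnormal.

1. Choose revealing conditions, because lethargy can be masked. For touch neuron proteins, film undisturbed hermaphrodites on food.
2. Compare untreated carriers with matched unmodified worms first, because before-and-after subtraction cancels any standing defect. Such defects vary across labs and lines, so check yours.
3. If carriers start slow, try another line, because their null cannot establish dispensability.
4. Accept the paired comparison if baselines match and auxin leaves unmodified worms unaffected.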